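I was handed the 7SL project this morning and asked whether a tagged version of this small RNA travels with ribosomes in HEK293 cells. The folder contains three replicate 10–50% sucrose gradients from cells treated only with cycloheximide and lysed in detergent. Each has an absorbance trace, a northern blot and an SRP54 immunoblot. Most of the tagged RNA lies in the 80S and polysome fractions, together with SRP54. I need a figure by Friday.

Could the preparation be hiding anything important? When a complex falls apart during lysis or spinning, its RNA runs light and separates from its partners. That would call for titrating formaldehyde to around 2% and sonicating. Here, though, the RNA has reached the ribosomal fractions with its partner in unfixed material, so the complex survives the run. I will use the existing gradients. For each replicate I will divide the signal at 40S and heavier by the total, plot the distribution beneath the trace, and report comigration.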